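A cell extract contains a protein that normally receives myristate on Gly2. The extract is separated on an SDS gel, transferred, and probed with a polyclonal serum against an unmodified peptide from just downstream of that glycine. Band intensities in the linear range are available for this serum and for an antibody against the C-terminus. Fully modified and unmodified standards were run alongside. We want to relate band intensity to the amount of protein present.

Let T be total protein, u its unmodified fraction, and r the serum's response to modified relative to unmodified molecules. Assuming additivity, serum signal is proportional to T[u + r(1 − u)].

Reading this as T assumes r = 1. Yet neighboring myristate can push r toward zero despite denaturation, making abundant protein nearly invisible.

The C-terminal signal tracks T. Dividing by it and normalizing to the unmodified standard gives R = u + r(1 − u), so u = (R − r)/(1 − r), useful when r is well below one.

Evidence is scant, so measure r with the modified standard and check known mixtures.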